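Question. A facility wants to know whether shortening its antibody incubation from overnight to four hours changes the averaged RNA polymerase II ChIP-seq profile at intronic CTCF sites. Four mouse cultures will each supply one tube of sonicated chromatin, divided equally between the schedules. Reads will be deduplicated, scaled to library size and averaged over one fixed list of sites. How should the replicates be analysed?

Model answer. Read counts reflect how much DNA a region supplies as well as how much the antibody captures, so groups that differ in supply can seem to differ in capture. Intronic CTCF sites can yield two to three times the background DNA before any antibody is added, probably because they are accessible. Against unbound sites, this mimics polymerase enrichment.

That error requires unequal starting material on the two sides of the comparison. Here each pair shares one tube of chromatin and one list of sites. Starting yield is the same, and a consistent difference must arise after the split.

An ordinary paired analysis is therefore appropriate. Choose a central window beforehand, calculate the four-hour to overnight log ratio for each culture, and report the mean of the four values with its confidence interval.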